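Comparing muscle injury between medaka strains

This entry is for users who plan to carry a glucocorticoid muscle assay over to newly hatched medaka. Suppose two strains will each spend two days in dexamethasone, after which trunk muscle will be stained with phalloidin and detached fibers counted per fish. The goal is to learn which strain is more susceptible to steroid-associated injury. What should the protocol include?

The problem to anticipate is an empty score sheet. In zebrafish given 100–120 µM dexamethasone from days 4 to 6, atrophy genes are induced while fibers look intact. A final hour at 39 °C reveals mild detachment in treated wild types and more in sirt1 mutants and ubl5 morphants. Whether this carries over to medaka is unsettled, so check for the problem and treat heat as a first thing to try.

1. Stain a few treated fish directly. If resting detachment already separates the strains, use direct fixation.

2. If fibers look intact, pilot a challenge on vehicle-treated fish. Medaka have their own heat tolerance, so work up toward the zebrafish conditions, checking survival and muscle integrity.

3. Give each strain four groups: drug with heat, drug without, vehicle with heat, and vehicle without. These controls matter most, because strains may differ in their response to heat alone.

4. Avoid warming fish before dosing. In zebrafish, two hours at 37 °C reduces later detachment after short dexamethasone courses with etomoxir and chloroquine.

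5. At the end of dosing, heat the challenge groups awake under your piloted conditions, keeping the rest at rearing temperature. Confirm that the strains swim similarly. Heat may act through movement or through direct injury, and this design does not distinguish them.

6. Fix at once, stain, and have a blinded observer count fibers retracted from somite boundaries.

7. If heated vehicle fish of the reference strain are damaged, reduce the duration. If no group shows detachment, test unheated siblings for induction of the medaka counterparts of fbxo32 and trim63a. Induction confirms a drug response, but does not validate the challenge.

Do not read the counts as measures of strength or muscle mass. If heat brings out drug-dependent detachment, compare that excess between strains and report it as susceptibility under heat challenge.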